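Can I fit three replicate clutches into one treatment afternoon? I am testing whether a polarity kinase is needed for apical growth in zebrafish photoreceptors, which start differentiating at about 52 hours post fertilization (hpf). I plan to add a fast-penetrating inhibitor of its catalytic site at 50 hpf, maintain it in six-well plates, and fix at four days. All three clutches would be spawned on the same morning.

Your calendar depends on whether treatment two hours before an event is soon enough. It often isn't when a reagent merely halts synthesis and leaves the cell's working copies untouched. That probably explains why a caged morpholino against such a kinase needs activating near 30 hpf, almost a day ahead.

Your compound, however, binds the enzyme itself. Old and new molecules are inhibited alike, so there is no decay to wait for, and kinase inhibition from 50 hpf is early enough to shorten the apical domain in these cells.

One afternoon will do. Split each clutch between inhibitor and vehicle, dose each as it reaches 50 hpf, and fix at matched ages. Compare treatments within clutches, counting the clutch as your replicate.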